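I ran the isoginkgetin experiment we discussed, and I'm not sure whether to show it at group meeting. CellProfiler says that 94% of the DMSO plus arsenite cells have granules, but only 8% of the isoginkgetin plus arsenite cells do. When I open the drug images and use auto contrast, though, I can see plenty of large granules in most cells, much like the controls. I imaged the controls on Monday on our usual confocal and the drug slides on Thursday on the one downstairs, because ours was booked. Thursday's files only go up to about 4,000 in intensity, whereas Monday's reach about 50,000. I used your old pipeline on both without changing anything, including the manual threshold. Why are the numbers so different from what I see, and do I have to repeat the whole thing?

The 8% is almost certainly a thresholding artefact. Thursday's files look like 12-bit images (maximum 4,095) and Monday's like 16-bit (maximum 65,535). CellProfiler probably scaled both as 16-bit, so the manual threshold is far too high for the drug images. Auto contrast hides this by stretching each image to its own range.

You probably only need to reimage. I'd do the following:

- Confirm the bit depth in the metadata and overlay the detected granules on a few drug images. You should see obvious granules being missed.
- For a provisional number, multiply Thursday's images by 16 or set the maximum to 4,095 in NamesAndTypes for that set. This won't correct for different optics or detectors, so check that the granule diameter limits suit the pixel size, and score about 100 cells per condition by eye with filenames hidden.
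- For the real comparison, image all slides in one session with identical settings, avoiding saturation, then reset the threshold using your controls. Slides kept dark at 4°C should be fine. Repeat the experiment if they've faded badly.

Don't present 94% versus 8% as a drug effect. You can show the images, labelled with their microscopes, and say that granules still form under your conditions. Any claims about size or number should wait for matched images.

Isoginkgetin can suppress arsenite granules, probably by depleting cytoplasmic mRNA, so if matched images show no difference, check your dose and pretreatment time before calling it negative. Start around 100 µM for 4 hours and titrate for your cells.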